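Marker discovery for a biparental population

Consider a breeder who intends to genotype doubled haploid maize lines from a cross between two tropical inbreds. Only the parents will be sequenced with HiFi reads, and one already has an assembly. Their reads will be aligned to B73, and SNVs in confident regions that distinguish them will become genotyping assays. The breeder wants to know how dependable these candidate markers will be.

An apparent difference between parents may be a misplaced read rather than an allele. Maize sequence with no one-to-one equivalent in B73 yields reads that align within confident regions anyway. The resulting false SNVs cluster near large presence/absence variants, and some have support at mapping quality 60.

Align both parents with minimap2. Repeat-aware Winnowmap2, its equal in diploid humans, has lower small-variant F1 in plant benchmarks whose truth comes from minimap2.

For the assembled parent, derive truth with dipcall and simulate HiFi reads at around 10-fold and 30-fold. Analyze them twice, first in full and then keeping only reads that take most of their bases from one-to-one regions. Each time, map to the entire reference, call variants, and score a single chromosome. A recovery in precision shows that mismapping is contaminating the markers. In that event, try a stricter mask and rescore to learn whether it works.

The other parent has no assembly to simulate from. Treat its clustered SNVs near large presence/absence variants as suspect regardless of mapping quality, and choose assay sites elsewhere.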